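Someone coupling protein to blocked beads for a force assay naturally assumes that all of it is covalently attached. Yet some beads bind a filament just once, probably because loosely adsorbed protein tears away under load. Including them inflates the active fraction.

Likewise, lead caught on beads carrying a designed DNA looks specifically recognised. In dilute buffer, however, backbone and support catch metals whatever the sequence, unless something such as magnesium is supplied, probably filling those sites. With the metals, and probably with the protein too, ordinary adhesion gets mistaken for the intended attachment.

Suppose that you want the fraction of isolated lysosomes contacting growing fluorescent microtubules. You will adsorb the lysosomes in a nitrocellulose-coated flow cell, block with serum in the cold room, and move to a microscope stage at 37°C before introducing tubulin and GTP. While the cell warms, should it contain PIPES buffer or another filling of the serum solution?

The coating is being trusted at a temperature at which it was never blocked. Unoccupied surface retains things through sheer number of weak contacts. Nitrocellulose here stands where the beads stood, and microtubules stuck across lysosomes would raise the apparent binding. A contact count applies no load to expose them, so prevention matters.

On Formvar grids, a cold block alone can leave microtubules sticking at 37°C, and warm buffer covers nothing. Suspect the same of nitrocellulose, choose the serum, and verify it.

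1. After the cold block, block again for 15 minutes at 37°C in 10% goat serum with protease inhibitors.
2. Rinse briefly, then add tubulin.
3. Compare lysosome-free cells that are unblocked, cold-blocked and twice-blocked.
4. Score samples only if polymerization is evident and the twice-blocked surface is nearly clear. If sticking persists, extend the warm block and retest.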